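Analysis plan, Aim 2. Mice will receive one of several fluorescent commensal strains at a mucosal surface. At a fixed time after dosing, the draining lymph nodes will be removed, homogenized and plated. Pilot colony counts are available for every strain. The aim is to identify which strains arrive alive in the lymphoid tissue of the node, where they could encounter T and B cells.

Colony counts will establish viability only. A dissected node includes its capsule and attached lymphatics, and bacteria lodged there can yield hundreds to a thousand colonies with almost no entry. That range rests on limited evidence, so location will be measured for every strain.

Separate animals will be assigned to imaging. Their nodes will be fixed untrimmed, sectioned at several depths, and stained for B220, CD3 and nuclei. Expected sightings, calculated as the pilot count multiplied by the fraction of tissue imaged, will determine the number of sections. Animals given nonfluorescent bacteria will define background, and colonies grown without selection will be checked for reporter retention.

Entire sections, including margins, will be tiled at about 40×. Each intact bacterium will be assigned to surrounding tissue, capsule or subcapsular sinus, B-cell zone, or T-cell zone. We will report all four counts per animal, with the fraction in the last two as the primary outcome.

Positive cultures plus bacteria in these zones will support live delivery on the sampled day. Positive cultures with only peripheral bacteria will be reported as drainage without demonstrated entry.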